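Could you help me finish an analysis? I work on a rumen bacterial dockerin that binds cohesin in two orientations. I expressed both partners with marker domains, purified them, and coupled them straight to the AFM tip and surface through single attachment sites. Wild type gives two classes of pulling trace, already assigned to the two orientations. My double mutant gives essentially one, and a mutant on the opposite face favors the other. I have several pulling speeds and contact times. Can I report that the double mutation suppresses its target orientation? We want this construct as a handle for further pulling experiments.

Yes, provided the usual trace analysis bears it out. A missing population needs extra suspicion when it was measured on a dye-labeled mutant that will later be used without dye. The dye can weaken one orientation and make a modest mutation seem decisive. Your proteins went straight from purification to the instrument, and you will use the same construct with the same tethers. There is no dye contribution to separate out, so work with the data you have.

1. Keep only single-tether traces in which the marker domain on each partner unfolds. This removes most nonspecific adhesion. Apply identical criteria to every variant.

2. Classify each event from its whole trace. A strong complex can break at low force after a stabilizing domain unfolds, so final rupture force alone can put it in the wrong class.

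3. For each variant and condition, calculate f as the number of traces in the targeted orientation divided by all classified traces. Give a binomial confidence interval and state how many traces were ambiguous.

4. Check that f is steady across pulling speeds and that your two mutants move it in opposite directions. Both checks support your assignments.

5. Express the mutation's effect as the mutant's odds, f/(1−f), divided by the wild-type odds. If you find no targeted events among N independent traces, report an approximate 95% upper limit on f of 3/N.

6. Compare your contact times. Brief contacts can reflect how quickly each orientation forms, so quote the fraction for the contact time you plan to use, and avoid calling it an equilibrium value without further support.

If the remaining fraction is small enough for your purposes, report the suppression with its limit and start using the handle.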